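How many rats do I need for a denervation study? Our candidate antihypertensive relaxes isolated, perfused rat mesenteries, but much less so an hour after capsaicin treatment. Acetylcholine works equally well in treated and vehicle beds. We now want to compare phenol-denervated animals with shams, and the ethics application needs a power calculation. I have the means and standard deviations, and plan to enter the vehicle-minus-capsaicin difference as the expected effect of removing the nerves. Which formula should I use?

That difference could overstate the neural effect and leave your study underpowered. Capsaicin releases CGRP, a neuropeptide that can almost eliminate stimulated endothelial nitric oxide (NO) within an hour. Prostanoids keep acetylcholine working, so your estimate may include unnoticed NO loss.

Get a cleaner estimate first. Repeat the vehicle and capsaicin groups at matched phenylephrine tone, with 10 µM indomethacin and 100 µM nitro-L-arginine, allowing the latter at least 45 minutes. Let d be the remaining difference in percentage relaxation. For 80% power at two-sided 5% significance, you need roughly 16 × (SD/d)² rats per group. Halving d quadruples that number. If d vanishes, NO loss could explain your finding, although nerves and NO might act in series.

The evidence for this suppression comes from one laboratory, so check companion beds at your dosing time. Give 100 nM acetylcholine for one minute under indomethacin and 70 mM KCl, substituted for sodium. Reduced relaxation relative to vehicle, with a preserved response to 300 nM SNAP, reveals the endothelial deficit.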